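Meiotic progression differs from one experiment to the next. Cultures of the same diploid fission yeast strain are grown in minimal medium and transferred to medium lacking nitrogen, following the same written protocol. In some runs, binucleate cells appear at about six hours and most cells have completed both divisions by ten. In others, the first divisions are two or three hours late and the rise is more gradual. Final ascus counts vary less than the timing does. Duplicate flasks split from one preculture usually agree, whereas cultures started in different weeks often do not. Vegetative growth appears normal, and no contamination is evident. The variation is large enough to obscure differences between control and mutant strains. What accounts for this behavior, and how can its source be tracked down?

The likeliest cause is preculture state, since sister flasks agree. Density and growth history determine how long cells take to reach G1 after starvation.

1. Standardize the preculture. Revive frozen stock on a fixed schedule, maintain exponential growth for at least eight generations, and shift at about 5 million cells/ml.
2. Exclude nitrogen carryover by washing three times in prewarmed nitrogen-free medium, keeping supplements minimal.
3. Control medium batch, flask fill and measured temperature.

To locate the source, shift low-density, high-density and recently saturated precultures into one medium batch on the same day. Split one between thorough and minimal washing. Follow DNA content and DAPI hourly: late G1 accumulation implicates preculture or carryover.

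Also look for mating in slow runs. Standard h+/h- diploids include cells expressing only one mating type, probably through switching. If you see fused pairs, rebuild from nonswitching H1Δ17 parents with a different drug marker linked to each mat1 allele, selecting for both.

Always run controls alongside mutants. If timing still drifts, use pat1-114 induction, ideally with mat-Pc, though this bypasses normal meiotic entry.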